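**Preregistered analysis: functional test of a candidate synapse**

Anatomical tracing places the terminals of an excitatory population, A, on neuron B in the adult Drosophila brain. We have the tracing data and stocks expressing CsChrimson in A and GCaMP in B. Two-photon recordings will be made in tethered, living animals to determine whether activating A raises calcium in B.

**Decision rule.** A clear response in carbogenated saline will answer the question without drugs. Absence of one will not, since circuit inhibition can hide transmission across stimulation protocols. In that event, we will superfuse 50 µM CGP54626 with 150 µM picrotoxin for 15 minutes and repeat the same stimuli during exposure. We will also test the mixture at 300 µM picrotoxin, because dosing is not broadly validated.

**Primary outcome.** We will measure B's dendrites at the contacts, where an unmasked signal may be clearer than in axons. We will integrate ΔF/F from light onset to 1 s after offset, relative to the second before onset, and obtain one mean per fly.

**Comparison.** The blockers provoke activity even in unconnected neurons. Responses must therefore be stimulus-locked and exceed those of driverless flies given the same drugs. We will apply Mann-Whitney tests with Holm adjustment to 10-20 flies per group, keeping sexes and mating states apart.

**Reporting.** Both bath conditions will be published. Recovery will indicate a suppressed, possibly polysynaptic pathway. Failure to recover a signal will remain inconclusive.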